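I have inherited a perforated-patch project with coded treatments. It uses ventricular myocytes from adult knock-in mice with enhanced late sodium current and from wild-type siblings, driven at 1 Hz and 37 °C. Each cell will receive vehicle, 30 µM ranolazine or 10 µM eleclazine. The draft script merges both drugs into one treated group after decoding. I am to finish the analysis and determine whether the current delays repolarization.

What catches my eye is 30 µM ranolazine in mouse cells, sharing a column with eleclazine. Both inhibit late current, but I expect ranolazine to lengthen APD90 and eleclazine to shorten it. Averaging them could make two real effects vanish.

Could the near absence of IKr make ranolazine clean enough here? It cannot, because the prolongation occurs in mice anyway. Some other current is presumably affected, and I cannot say which. Perforating the membrane gives me no reason to expect otherwise.

So my first job is to split the drug groups and write a prediction for each. Eleclazine, being more selective, will carry the main conclusion. I will keep the treated wild-type cells and expect them to shorten too, as basal late current seems to matter. Their percentage response might even resemble that of the knock-ins.

Next I need evidence of block at these exact concentrations. In separate voltage-clamped cells, I will pulse from −120 to −20 mV for one second at ten-second intervals. After subtracting whatever persists when N-methyl-D-glucamine replaces bath sodium, I will take the integral between 350 and 800 ms and normalize it to capacitance.

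The script should then compute 100 × (drug APD90 − baseline APD90)/baseline APD90 cell by cell, along with APD90 − APD25 in case only late repolarization moves. Access can keep changing during perforation, so the vehicle recordings must follow the same clock.

I will ask for a pilot before fixing sample sizes. The evidence is slim and comes mainly from young adult males, so for now I am predicting only directions.

If decoding reveals block by both drugs but opposite APD90 changes, I will read that as a sign of ranolazine's extra targets and confine my claims to these mouse cells and conditions.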